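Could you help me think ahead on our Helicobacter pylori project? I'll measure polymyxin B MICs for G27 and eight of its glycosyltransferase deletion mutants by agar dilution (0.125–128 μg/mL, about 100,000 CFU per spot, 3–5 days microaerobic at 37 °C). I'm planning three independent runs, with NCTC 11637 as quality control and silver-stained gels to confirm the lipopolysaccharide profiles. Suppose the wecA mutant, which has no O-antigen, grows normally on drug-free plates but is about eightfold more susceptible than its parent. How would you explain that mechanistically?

Polymyxin B must reach lipid A and the inner core before it can disrupt the outer membrane. H. pylori resists it chiefly by removing lipid A phosphates and adding phosphoethanolamine, which reduces negative charge. WecA initiates O-antigen assembly on the undecaprenyl carrier, so its loss should leave a lipid A-core with little polysaccharide cover.

The effect could be peculiar to G27, but parent and mutant share that background, so it cannot itself produce their difference. It limits only how confidently the magnitude extends to other strains. A secondary mutation or polar effect would not cancel in this way, although neither needs to be invoked when the phenotype follows so naturally from the deletion.

Agar also binds polymyxin and can inflate absolute MICs. Both strains meet the same free drug on the same plates, however, and uneven binding across concentrations is unlikely to create three doubling dilutions of difference. Normal drug-free growth likewise argues against simple frailty.

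The likeliest explanation is therefore that O-antigen contributes to the outer membrane barrier in G27. Without it, polymyxin reaches its remaining anionic binding sites and inserts more readily, so roughly one eighth of the concentration suffices. This protection would add to that from lipid A modification, which need not have changed. Complementation should restore both the O-antigen signal and the MIC. Lipid A mass spectrometry would reveal any accompanying charge change, which silver staining cannot resolve.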